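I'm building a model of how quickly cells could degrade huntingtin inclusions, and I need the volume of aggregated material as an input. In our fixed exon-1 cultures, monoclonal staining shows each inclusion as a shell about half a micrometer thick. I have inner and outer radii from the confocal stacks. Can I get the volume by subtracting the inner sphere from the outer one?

That subtraction assumes an empty center, yet another clone may fill the very inclusions yours outlines. First co-stain spare cultures with your antibody and a proline-repeat antibody from a different host, without retrieval and alongside untransfected controls. Try several clones, then compare both channels along lines through the centers.

If the centers fill, use the whole volume, 4πr³/3, where r is the outer radius. Your shell then probably marks where one epitope is available, and general antibody exclusion is unlikely. If they stay dark, their contents remain unresolved, so model both volumes.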